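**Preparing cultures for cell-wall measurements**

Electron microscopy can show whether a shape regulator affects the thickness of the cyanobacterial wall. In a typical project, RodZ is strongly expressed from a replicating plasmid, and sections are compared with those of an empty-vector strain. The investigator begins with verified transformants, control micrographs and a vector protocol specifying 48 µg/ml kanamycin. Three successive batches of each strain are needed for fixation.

Wall measurements are meaningful only in cells that are not already breaking down, so establish the antibiotic concentration before fixing anything. A strain overproducing a dosage-sensitive protein may sustain only about a tenth of the vector protocol's dose. Stronger selection is thought to favor higher plasmid copy number, raising the protein to lethal levels.

Start cultures near one fifteenth of the usual concentration, here about 3 µg/ml, and test 48, 24, 12, 6, 3 and 1.5 µg/ml. Passage each several times, because judging from the first culture can set the dose roughly fourfold too high. Centrifuge a sample at every passage. A blue or pink supernatant reveals lysis and disqualifies that dose.

Select a concentration that permits continued growth and plasmid retention. If plasmid-free cells also grow in it, work with early passages and verify the plasmid frequently. Confirm excess RodZ by immunoblot, and prepare new control sections from cells grown at the same concentration. These proportions rest on limited experience, chiefly with BolA in one species, so each construct and host needs its own series.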